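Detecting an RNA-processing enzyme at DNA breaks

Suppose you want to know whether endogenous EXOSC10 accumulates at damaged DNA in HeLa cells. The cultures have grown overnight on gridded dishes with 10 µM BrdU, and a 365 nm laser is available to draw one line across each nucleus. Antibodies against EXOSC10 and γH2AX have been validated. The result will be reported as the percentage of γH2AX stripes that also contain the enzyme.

Ordinarily one would simply irradiate, fix and stain, but this tends to undercount recruitment. EXOSC10 is so concentrated in nucleoli that real stripes look negative beside them. Release it into the nucleoplasm first by adding 40 nM actinomycin D one hour before irradiation, then fix 30 minutes after damage. This dose preferentially inhibits RNA polymerase I. Keep it low, because inhibiting polymerase II as well impairs recruitment. The evidence for the benefit is qualitative, so irradiate a drug-free dish too, and check redistribution and background γH2AX in cells given the drug alone.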